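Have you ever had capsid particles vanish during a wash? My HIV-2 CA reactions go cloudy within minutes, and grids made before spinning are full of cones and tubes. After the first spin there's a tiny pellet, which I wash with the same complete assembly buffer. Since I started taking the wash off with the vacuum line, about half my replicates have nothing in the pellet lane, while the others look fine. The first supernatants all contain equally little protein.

Your pellets are almost certainly going up the vacuum line. The cloudiness and grids show that assembly works, and the equally depleted first supernatants show that every replicate pelleted to begin with. An all-or-nothing loss that began with the aspirator fits a tiny pellet being sucked away, whereas dissolution in the same complete buffer should affect the tubes fairly evenly.

Go back to removing the wash by hand. Put the tubes in the rotor with their hinges outward, so you know where the pellet is even when you can't see it. As soon as the spin ends, take off most of the liquid with a P200, following the meniscus down the opposite wall, and finish with a P10 or gel-loading tip. Leave the same 5 to 10 µL in every tube. Add the wash gently and spin again at your original settings before removing it, because adding buffer can lift the pellet. Finally, run the SDS sample buffer over the outer wall, where some material may lie as a film.

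To confirm it, split one cloudy reaction among six tubes, wash five this way and leave one unwashed as your recovery reference. Keep each wash in its own tube and run it beside its pellet. I'd expect all five pellets to be back, and if one does slip into the tip, you can now recover it by spinning the saved wash.

If CA does appear in a wash, that second spin also tells you why. Material that pellets again was simply dislodged, so spin longer or leave more liquid behind. Material that stays soluble has disassembled, so keep the wash brief and at the assembly temperature.

If the pellets remain awkward, double the reaction volume or, for a simple assembly assay, skip the wash, since there is so little soluble CA to carry over. Repeat the experiments done with the vacuum line if you need numbers from them, as even the good lanes may have lost some pellet.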